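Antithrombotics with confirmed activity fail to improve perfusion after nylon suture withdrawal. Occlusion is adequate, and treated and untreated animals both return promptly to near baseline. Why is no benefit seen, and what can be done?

Most likely there is little thrombus for the drugs to act on. A suture blocks the artery mechanically, and withdrawing it restores flow. With controls already near baseline, there is no room for improvement. Coating the suture with collagen, which activates platelets, can leave a treatable deficit after withdrawal.

First check whether you are missing a microvascular deficit, because laser Doppler can look normal while capillaries remain blocked. In a few untreated animals, follow flow for several hours, then assess capillary filling with an intravascular tracer and stain for platelets and fibrin. If you find plugs, make capillary patency and infarct size your endpoints.

If the vessels are clear, remove heparin from flushes and coat the suture. For mice, dip heat-blunted 6-0 nylon repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry, aiming for about 5 µg each by weighing a batch before and after. The method is not well established, so pilot it against bare nylon with 60-minute occlusions and stain for thrombi. Expect larger infarcts, and use less collagen if deaths rise. Extending occlusion, for example from 60 to 90 minutes, can also worsen reflow at the cost of higher mortality. Aim for controls staying at roughly half of baseline or less, exclude hemorrhage as the cause, and confirm rescue with a reference drug.

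If that fails, use ferric chloride injury of the distal middle cerebral artery for antiplatelet agents, or thrombin injection or clot embolism for thrombolytics.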